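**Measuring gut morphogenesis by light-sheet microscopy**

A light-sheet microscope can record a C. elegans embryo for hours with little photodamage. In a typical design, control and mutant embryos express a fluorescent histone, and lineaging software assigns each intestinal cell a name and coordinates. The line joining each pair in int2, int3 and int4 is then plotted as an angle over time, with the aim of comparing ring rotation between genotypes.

Every coordinate here marks a nucleus. Because nuclei can settle dorsally and ventrally within unturned cells, even flawless tracking may report a severe defect as slight. Add contrasting gut and general membrane labels, and inspect cross-sections against the midline defined by the ventral neurons and the hypodermis between the dorsal muscles. A ring has rotated when both cell interfaces have left that line in the same rotational direction, producing a dorsal and a ventral cell. Interfaces remaining near it indicate failure. Use the lineage to identify reversals, in which the original left cell finishes on top.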